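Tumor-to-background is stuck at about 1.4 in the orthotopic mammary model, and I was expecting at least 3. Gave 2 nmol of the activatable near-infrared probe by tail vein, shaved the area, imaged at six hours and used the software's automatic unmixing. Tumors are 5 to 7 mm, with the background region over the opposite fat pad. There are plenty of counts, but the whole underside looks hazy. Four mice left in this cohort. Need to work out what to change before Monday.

My best bet is that gut and skin autofluorescence is leaking into the probe channel through automatic unmixing. Image a shaved, uninjected mouse at identical settings, build a manual library from it and a tube of activated probe, and reprocess your existing files. The uninjected animal should read near zero. Switch to alfalfa-free chow today, since even a few days helps, although one to two weeks is better.

If the haze survives that, six hours is probably too early. Many activatable probes, especially polymeric ones, give their best contrast around 24 hours. Reimage any recently dosed mice, or take one of your four and image before injection and at 6, 24 and 48 hours. Keep the dose at 2 nmol, since you have enough counts.

Liver, gut or bladder signal may also be spilling into your background region. Tilt the mouse so the tumor faces the camera, cover the abdomen with black material, and position the opposite fat pad the same way for comparison.

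Hold the other three until the pilot reads out. If it stays near 1.4, image the excised tumor, fat pad, muscle and liver. Good contrast there implicates geometry, while a dim tumor suggests poor delivery or activation. Check the tail too, because a bright one means a partly missed injection.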